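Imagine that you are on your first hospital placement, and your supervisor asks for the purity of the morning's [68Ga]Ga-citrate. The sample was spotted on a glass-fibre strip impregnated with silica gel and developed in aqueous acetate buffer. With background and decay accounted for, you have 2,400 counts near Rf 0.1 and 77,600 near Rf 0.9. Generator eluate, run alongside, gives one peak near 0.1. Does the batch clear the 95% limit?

Before dividing, ask whether anything except product could be in that fast peak. There is a circumstance in which it could. When aqueous acetate runs up cellulose paper, free gallium can separate into a slow portion near 0.2 and a fast portion near 0.95, probably an acetate complex. The fast portion is counted with the citrate, and the batch looks better than it is. Reports of this are inconsistent, which is why you should look at eluate on your own materials.

Now, what was your strip made of? It was silica gel on glass fibre, which we call iTLC-SG. That support keeps free gallium near the origin, and your eluate strip shows it doing exactly that. You can take the two peaks at face value.

So do the usual sum. Divide 77,600 by the total of 80,000 and multiply by 100, and you have 97%. The batch clears the limit. The routine companion strip in acid-citrate-dextrose tells you how much is colloid, but that should already be within your 3% of impurity, so your answer stands.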